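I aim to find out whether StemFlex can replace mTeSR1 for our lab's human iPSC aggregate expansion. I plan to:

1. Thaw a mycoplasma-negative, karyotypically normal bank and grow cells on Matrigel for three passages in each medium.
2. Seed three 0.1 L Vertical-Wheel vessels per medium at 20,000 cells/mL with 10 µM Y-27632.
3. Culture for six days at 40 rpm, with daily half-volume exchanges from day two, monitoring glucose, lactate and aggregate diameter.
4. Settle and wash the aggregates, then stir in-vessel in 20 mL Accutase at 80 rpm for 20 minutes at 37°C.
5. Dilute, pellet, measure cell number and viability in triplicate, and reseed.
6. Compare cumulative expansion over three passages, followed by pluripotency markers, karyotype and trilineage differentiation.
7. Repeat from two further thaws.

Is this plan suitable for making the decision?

My first question is whether conditions suited to cells grown in mTeSR1 will treat StemFlex cells fairly. This process depends on single cells surviving inoculation, forming aggregates and separating again in Accutase. Those properties should carry over, since the line is the same, both arms receive Y-27632, and three adaptation passages reduce the risk of mistaking a response to switching for poor performance. If StemFlex does support aggregation poorly at 20,000 cells/mL, that is relevant to the replacement decision.

Feeding could favor one medium, because StemFlex is designed to sustain FGF2 activity, whereas ordinary FGF2 decays quickly at 37°C. However, each vessel starts with only two million cells, so early nutrient demand is low, and daily exchanges begin before the cultures become dense. Glucose and lactate measurements should expose later limitations. Any benefit from more stable growth factors would be a real advantage under this schedule.

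The harvest gives me pause, since twenty minutes of stirred Accutase sounds harsh for a monolayer. These are compact aggregates, though, which need time for enzyme penetration and motion to shed loosened cells. Washing removes residual medium, and although 20 mL only partly covers the wheel, the rounded bottom keeps aggregates near it. A medium that produced larger aggregates might dissociate less completely, but the diameter records, viability counts and regrowth after reseeding should make a serious problem apparent.

I also wonder whether faster expansion could conceal differentiation or selection of abnormal cells. The final markers, karyotype and trilineage tests address that reasonably well. Karyotyping can miss small variants, and repeated thaws support a conclusion only for this line, but neither limitation undermines a practical choice of medium for this bank.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, and that three serial passages from each of three thaws will show whether StemFlex can replace mTeSR1 in this particular process.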